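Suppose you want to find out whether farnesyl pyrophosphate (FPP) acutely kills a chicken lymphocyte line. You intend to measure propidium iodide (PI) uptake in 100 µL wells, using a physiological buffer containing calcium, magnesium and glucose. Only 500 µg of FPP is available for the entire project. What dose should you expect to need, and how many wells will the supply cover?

Start with consumption. A 0.1 mL well at concentration C, in µg/mL, uses 0.1 × C micrograms. Your supply therefore covers 5,000/C wells: 500 at 10 µg/mL, but only about 80 at 60 µg/mL.

Next consider what sets C. In a mouse mast cell line, PI enters once FPP and extracellular calcium together kill the cell. Responses begin near 10 µg/mL in plain saline with calcium added last, while separate titrations indicate that physiological buffer can require three to six times more. Your lymphocytes may have a different threshold and may show no gap, so you must measure C. Testing only your usual buffer risks wasting lipid or missing a response.

Those two formats differ in both order and composition. Precipitation with calcium might explain the gap, but so might sensitisation in saline. Separating order from composition requires a third format, calcium-first saline. Call the doses giving equal killing B for buffer, F for calcium-first saline and L for calcium-last saline. Then:

B/L = (B/F) × (F/L).

The first factor measures the effect of composition. The second measures the benefit of the delay, which is unproven. Obtain both on one plate:

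1. Wash cells twice in calcium-free PBS. For L, plate 100,000 in 80 µL calcium-free saline with PI and 0–5 mM KCl, since high potassium hinders mast cell death.
2. Include FPP-only and calcium-only wells, plus a 20–30 minute pretreatment with 100 µM triphenylphosphine oxide, which protects the mast cells.
3. Add 20 µL FPP in saline to reach 0, 6, 9, 12, 18, 30 and 60 µg/mL. After 10 minutes, add CaCl₂ to 2 mM.
4. For B and F, use identical doses with 2 mM calcium already present.
5. Read for about an hour after both reagents meet, checking for precipitate.

Each series costs 13.5 µg, so duplicates of all three cost 81 µg before controls. Choose the delay if L is clearly lowest, calcium-first saline if F and L are equally below B, and your original buffer otherwise.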